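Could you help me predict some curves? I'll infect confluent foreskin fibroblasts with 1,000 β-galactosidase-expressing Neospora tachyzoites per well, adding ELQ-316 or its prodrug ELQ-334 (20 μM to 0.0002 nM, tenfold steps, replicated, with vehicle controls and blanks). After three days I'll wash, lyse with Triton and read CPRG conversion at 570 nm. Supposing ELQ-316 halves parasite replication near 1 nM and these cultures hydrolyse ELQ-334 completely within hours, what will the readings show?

CPRG conversion reports parasite β-galactosidase, so blank-corrected absorbance should follow tachyzoite numbers while colour development remains linear. Three days allows several divisions, separating growing cultures clearly from an arrested inoculum. Washing could remove newly egressed parasites, but 1,000 tachyzoites on a confluent monolayer leave plenty of cells to reinvade, so most should be intracellular at harvest.

Fibroblast damage could also lower the signal. To distort the midpoint, however, it would have to occur near 1 nM. ELQ-316 strongly favours the parasite cytochrome bc1 complex over the mammalian one, making that unlikely. Any toxicity or precipitation at 2 to 20 μM would fall where the parasite signal is already at its floor.

The prodrug's activation delay is similarly small. A few hours is less than one parasite division cycle and a minor part of the 72-hour exposure. Complete hydrolysis then supplies equimolar ELQ-316, so at most a slight rightward shift is expected.

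The readings should therefore give two nearly superimposed falling sigmoid curves, each with a midpoint near 1 nM. Assuming a Hill slope of one, rough signals relative to vehicle are 98 to 100% at 0.02 nM and below, 83% at 0.2 nM, 33% at 2 nM, 5% at 20 nM, and near background from 200 nM upwards. Low-dose wells will turn red to purple, while fully inhibited wells stay yellow. Tenfold steps will bracket the midpoint between 0.2 and 2 nM but are unlikely to resolve any small difference between the compounds.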